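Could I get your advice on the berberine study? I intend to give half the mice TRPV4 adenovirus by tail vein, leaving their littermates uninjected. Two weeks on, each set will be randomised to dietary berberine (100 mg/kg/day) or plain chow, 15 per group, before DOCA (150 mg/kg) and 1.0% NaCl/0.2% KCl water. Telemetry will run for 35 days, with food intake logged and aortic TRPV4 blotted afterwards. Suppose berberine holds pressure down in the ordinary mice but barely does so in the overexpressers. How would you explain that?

The informative comparison is berberine against plain chow within each set, so anything that merely shifts pressure in all injected mice largely cancels. An alternative explanation has to account for losing the drug's effect.

The virus itself is one candidate, since uninjected littermates don't control for infection. Intravenous adenovirus mostly reaches the liver and causes inflammation, which could alter berberine handling or aggravate DOCA hypertension. However, it would have to nearly abolish the response throughout weeks two to seven, well after the acute reaction. Lingering hepatitis is plausible, but inflammation generally reduces drug metabolism, and your intake logs will reveal underdosing. I would expect a modest influence at most. An empty-vector group on each diet would settle it for publication.

Delivery also deserves a check, because aortic transduction by this route is limited and expression wanes. Your blot addresses that. If aortic TRPV4 isn't raised, you can't place the effect in the vessel wall without examining earlier tissue.

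Assuming the blot confirms overexpression, my explanation would be that berberine lowers pressure largely by suppressing TRPV4 activity or expression, plausibly reducing calcium entry and contraction in vascular smooth muscle. Extra channel leaves enough activity to override that suppression. Check that the plain-chow groups reach similar pressures and that treated overexpressers stay hypertensive, since an already lowered pressure would leave berberine little to do. The result would implicate TRPV4 without establishing direct binding or the responsible cell type.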